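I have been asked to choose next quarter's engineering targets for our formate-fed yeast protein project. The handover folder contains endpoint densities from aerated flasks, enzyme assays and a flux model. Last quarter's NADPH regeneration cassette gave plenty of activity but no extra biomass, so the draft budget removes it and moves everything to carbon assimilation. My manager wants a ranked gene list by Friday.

My whole ranking depends on whether that cassette really has nothing to offer. Formate inhibits complex IV, and pushing NADPH supply could add enough reactive oxygen species (ROS) to swallow a real gain. Nothing in this folder would expose that cost, so Friday's list must be provisional.

I will request four conditions: parent and cassette strain, each with 10 mg/L butylated hydroxytoluene or solvent alone, using three independent clones and repeated passages. I need the cassette's fold advantage with antioxidant divided by its fold advantage without. That quotient must exceed one, allowing for uncertainty on the log scale, and the protected cassette strain must outgrow the protected parent.

If both hold, and a second kind of protection agrees, the cassette stays. Cytosolic superoxide dismutase and glutathione reductase then head my list. The supporting evidence is narrow and other labs' findings vary, so I also want ROS staining of our own cells. If ROS were never elevated, or drop without better growth, assimilation, ATP supply and in vivo flux move up. If ROS remain high, I cannot yet rule the cassette out.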